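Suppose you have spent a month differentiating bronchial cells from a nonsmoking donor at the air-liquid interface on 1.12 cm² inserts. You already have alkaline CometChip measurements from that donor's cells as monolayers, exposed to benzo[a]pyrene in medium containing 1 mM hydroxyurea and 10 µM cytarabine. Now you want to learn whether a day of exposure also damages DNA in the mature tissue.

The donor is the same, but the tolerance for repair inhibitors has probably changed. After differentiation, your monolayer recipe can lengthen comets with no benzo[a]pyrene present, using up the range you need to see a response. Yet if you omit the inhibitors, excision breaks close and you may miss the damage.

So try a quarter of the recipe: 0.25 mM hydroxyurea and 2.5 µM cytarabine, supplied basally for all 24 hours. Because the evidence comes from a single laboratory, bracket that with 0, 0.125, 0.5 and 1 mM hydroxyurea, holding the ratio at 100:1.

At each level, compare vehicle with about 0.57 µg/cm² benzo[a]pyrene on the washed apical surface. On your inserts, that is 85 µL of 7.5 µg/mL. Do not borrow the monolayer dose, which may be too low.

Keep a pair that separates treated from control tissue without being cytotoxic. Vehicle tail DNA should sit near 20%, and no higher than 20–30%. Then run your dose curve with and without that pair, giving each arm its own vehicle control.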